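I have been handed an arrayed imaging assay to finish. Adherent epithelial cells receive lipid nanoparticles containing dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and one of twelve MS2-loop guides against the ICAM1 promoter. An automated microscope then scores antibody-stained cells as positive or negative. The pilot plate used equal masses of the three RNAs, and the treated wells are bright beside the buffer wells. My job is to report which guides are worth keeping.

Most people would first rank the wells by brightness, then perhaps dilute the particles to separate the best guides. But surplus MPH can switch on a promoter without any targeting guide, even though it has no DNA-binding domain. Buffer wells cannot show that, and a microscope will count those cells just as a cytometer would. I have to treat the pilot as inconclusive.

Diluting the particles would leave the proportions unchanged. Even cutting MPH fivefold would leave about thirty times the suggested amount relative to guide. I should begin around 0.8 : 0.00625 : 1 by mass for dCas9-VP64, MPH and guide.

First, I will put each RNA in its own particles. Per 100,000 cells, I will hold dCas9-VP64 at 80 ng and guide at 100 ng. MPH will run from 100 ng down to 0.1 ng, including 0.6 ng, with a zero as well.

Second, every MPH level gets paired wells, one with a targeting guide and one with a scrambled guide carrying the same MS2 loops. I will borrow a validated ICAM1 guide if I can. Untreated wells will set one staining threshold for the plate.

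Third, I will calculate targeting minus scrambled percentage positive for each pair. I want the least MPH that gives almost the largest gap while the scrambled wells still look untreated.

Fourth, I will package the three RNAs together in those proportions and vary the total amount, again with scrambled partners. Should those brighten, I will cut MPH before anything else and try MPH alone to trace the source.

Only then will I rank the twelve guides. The starting ratio rests on narrow evidence from other cells and another promoter, so I need to measure how much background ICAM1 really has. A change of promoter, cells or lipids will mean titrating again.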